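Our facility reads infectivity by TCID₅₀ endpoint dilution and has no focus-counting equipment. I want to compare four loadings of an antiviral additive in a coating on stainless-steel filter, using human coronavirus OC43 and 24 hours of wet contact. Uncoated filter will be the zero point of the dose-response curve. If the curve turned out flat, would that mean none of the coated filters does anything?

Normalising to uncoated filter is customary, but that filter already cuts recoverable OC43 by about 4.5 log in a wet day, whichever infectivity readout you use. A flat curve could mean every specimen removes plenty.

Add triplicate plastic dishes, inoculated and incubated identically; expect under 1 log of decay there. In mean log₁₀ TCID₅₀ per cm², plastic minus bare gives the steel's effect, and plastic minus coated gives a nonstandard whole-filter reduction. Plot both references and the detection limit, and select a loading only if it leaves less virus than bare steel.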